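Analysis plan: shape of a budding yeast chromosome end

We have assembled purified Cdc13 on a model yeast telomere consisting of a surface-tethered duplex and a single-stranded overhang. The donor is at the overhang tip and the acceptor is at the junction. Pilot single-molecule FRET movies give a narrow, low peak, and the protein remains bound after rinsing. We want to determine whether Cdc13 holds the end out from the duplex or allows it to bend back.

The deciding comparison will be between acceptor positions. Our pilot cannot exclude looping, because the tip could approach the duplex away from the junction dye. Tight binding does not establish a fixed shape either.

Efficiency follows E = 1/[1 + (r/R0)^6], with r the dye separation and R0 the Förster radius. For R0 near 5.4 nm, a 2 nm change takes efficiency from 0.4 to 0.9. Moving a dye four or five base pairs carries it about 1.5 nm along the helix and almost to the other side, so a small relocation can reveal much larger excursions.

1. We will keep the tip donor and test acceptors at the junction and about four and eight base pairs inside, under identical conditions. We will not assume the deepest is best.

2. We will measure bare DNA and the bound baseline for each construct, since both depend on placement.

3. We will record at 100 ms per frame or faster and inspect hundreds of traces per construct. Brief spikes in a minority of molecules can vanish in pooled histograms.

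4. We will report the fraction of dynamic traces and compare their FRET distributions across positions. The widest reproducible range will determine the construct used for kinetics, and the highest FRET will roughly locate the closest approach.

5. We will check that excursions survive washout of free Cdc13 and are independent of its concentration, and that binding resists competitor DNA. Values above those of folded bare DNA would argue against simple refolding. Labeled Cdc13 will provide a further check on occupancy.

This approach rests on one protein–DNA system in vitro, and Cdc13 may behave differently. Quiet traces do not prove hidden looping. If all placements stay quiet, we will report no close approach to the tested sites at our time resolution. Distances will remain approximate because dye orientation and environment vary with position.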